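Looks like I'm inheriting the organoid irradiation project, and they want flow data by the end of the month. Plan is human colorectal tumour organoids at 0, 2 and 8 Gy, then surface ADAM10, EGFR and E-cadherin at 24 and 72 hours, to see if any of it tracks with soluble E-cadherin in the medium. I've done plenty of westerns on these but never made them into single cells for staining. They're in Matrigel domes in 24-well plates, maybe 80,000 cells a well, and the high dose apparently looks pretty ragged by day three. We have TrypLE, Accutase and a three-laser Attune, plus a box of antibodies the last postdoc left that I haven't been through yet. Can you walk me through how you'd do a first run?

I'd spend the first week on a dissociation pilot, because the digest can strip the proteins you're measuring, especially E-cadherin. Compare Accutase and TrypLE for 5, 10 and 20 minutes on spare organoids, and choose the gentlest treatment that gives enough single cells. Check the box for extracellular clones, such as 11G2 or SHM14 for ADAM10, AY13 for EGFR and 67A4 for E-cadherin, and titrate them on these cells.

For the experiment, pool three wells per sample, or six at 8 Gy, with a separate plate per dose and a sham-treated control. Irradiate three or four days after splitting. Keep EGF constant, since it drives EGFR internalisation, and change to 500 µl fresh medium 24 hours before each harvest for matched collection windows. Clear that medium at 300 g, then 2,000 g, and freeze at -80°C for ELISA, including a cell-free dome blank.

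Release the organoids in Cell Recovery Solution for 30 minutes on ice, then digest at 37°C with 10 µM Y-27632, keeping the time identical across doses. Wash, treat with DNase and filter at 40 µm. Coat tips and tubes with BSA, or you'll lose much of the sample to the plastic.

Stain about 100,000 cells for 30 minutes on ice. Assuming violet, blue and red lasers, I'd use ADAM10-PE, EGFR-APC and E-cadherin-PE-Cy7, followed by annexin V-FITC and DAPI in calcium-containing binding buffer. Bring single stains and FMOs, and aim for 10,000 live singlets at 100 to 200 µl/min.

Compare medians in annexin-negative, DAPI-negative cells, with unstained controls at each dose because irradiation increases size and autofluorescence. The annexin gate matters especially with 11G2, whose epitope seems to become hidden on apoptotic T cells. Organoids may do the same, so don't read dim annexin-positive cells as having lost ADAM10. Dying cells also release E-cadherin, so measure LDH in fresh medium and count cells alongside the ELISA. Adding 5 µM GI254023X to extra 0 and 8 Gy wells will test ADAM10's contribution.

Aim for three independent passages. If neither digest preserves E-cadherin, blot intact organoids for full-length protein and its C-terminal fragment instead.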